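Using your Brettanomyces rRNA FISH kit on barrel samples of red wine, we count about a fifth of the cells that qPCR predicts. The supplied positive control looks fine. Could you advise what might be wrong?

The likeliest explanation is that qPCR is counting dead or inactive cells that contain too little rRNA for FISH. DNA persists after cells die, so a fivefold gap is plausible in barrel wine, especially after sulphur dioxide or chitosan treatment. The positive control shows that the reagents work, but doesn't test your wine. Repeat the qPCR with PMA treatment to exclude membrane-damaged cells. If the result falls towards your FISH count, dead cells explain the gap.

Next, live but stressed cells may be too dim to see against wine pigments. Compare FISH with phase contrast or a DNA counterstain, looking for unlabelled yeast. Wash the pellet twice in PBS before fixation, and try a few hours in growth medium to restore rRNA, keeping it short to limit division.

You could also be losing cells during preparation. Spike a known number into sterile-filtered wine and into buffer, then process both. Poor recovery in both suggests handling losses, which collecting on a 0.45 µm polycarbonate membrane should reduce. Poor recovery only in wine suggests interference.

Run all comparisons on one well-mixed sample, because Brettanomyces settles in barrels. If the gap remains, check the qPCR calibration and plate on cycloheximide agar for 10 to 14 days, treating the barrels as positive meanwhile.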